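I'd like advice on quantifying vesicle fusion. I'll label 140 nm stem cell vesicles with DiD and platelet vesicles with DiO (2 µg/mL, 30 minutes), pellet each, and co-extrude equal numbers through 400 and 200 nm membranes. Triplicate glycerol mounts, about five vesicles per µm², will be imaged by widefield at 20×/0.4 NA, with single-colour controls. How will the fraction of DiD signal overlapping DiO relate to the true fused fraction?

Imagine that your images show nearly complete overlap, the single-colour controls are clean, and yet hardly any vesicles have fused. Those controls detect bleed-through, but cannot show two separate vesicles falling within one blurred spot.

At 0.4 NA, your resolution is roughly 0.8 to 1 µm, six or seven vesicle diameters. Without any fusion, you would have about 2.5 DiO vesicles per µm². A circle of radius 0.5 µm around a DiD vesicle would then contain about two of them, giving roughly an 86% chance of at least one. At a radius of 1 µm, it is virtually certain. Out-of-focus light in the glycerol mount adds to this, so the failure is expected at your density.

Dye transfer or dye aggregates carried through pelleting could also give false double labelling. These long-chain dyes exchange slowly between intact membranes, however, so I would expect that to be much smaller than the optical effect.

Your overlap will therefore be high, probably around 85 to 100% depending on thresholding, almost regardless of the true fused fraction. It will overestimate fusion and leave too little range for a reliable correction. Immobilise the vesicles on glass at roughly 0.05 per µm² or less and use a 1.4 NA objective, which brings chance overlap to around 1%. Compare them with vesicles extruded separately and then mixed. Since stuck pairs will still look fused, confirm membrane merger with a FRET lipid-dilution assay.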